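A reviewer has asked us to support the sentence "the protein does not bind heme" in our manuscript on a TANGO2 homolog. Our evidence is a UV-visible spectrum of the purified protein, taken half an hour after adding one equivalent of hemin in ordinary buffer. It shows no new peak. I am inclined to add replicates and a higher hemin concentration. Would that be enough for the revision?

No, because those additions would repeat the same short exposure to ferric heme. The Soret band of a TANGO2 homolog may not become visible until after the four-hour mark, and it can develop earlier and more fully when a reductant is present. The experiment your claim needs is a paired six-hour incubation.

Use protein without a His-tag, which could coordinate heme itself. In 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl, set up three tubes containing 10 µM protein, 10 µM hemin, or both. Dissolve the hemin in DMSO just beforehand. Make a second set of three that also contains 5 mM freshly prepared dithiothreitol (DTT).

Start all six together and hold them in the dark at 20 °C. Measure between 300 and 600 nm initially, at half an hour, and at every hour through the sixth. Remove the buffer background, then subtract the two single-component spectra from their mixture at each time. This matters because DTT can change heme without any protein present.

If a band builds near 412 nm, revisit your sentence. Take the condition with the clearer response and equilibrate separate protein samples with 0–30 µM hemin until the plateau time. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with total protein P, total heme H, and S = P + H + Kd, and label Kd as apparent. Support the result with an identically incubated nonbinding protein and absorbance-corrected tryptophan quenching. Avoid claiming a preference for ferrous heme, since DTT might instead reduce cysteines or coordinate the iron.

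If nothing develops, try anaerobic sodium dithionite, then state exactly which times and reductants you tested. Six hours is a guide based chiefly on one bacterial family member, so check that your traces are not still rising.

If further experiments are impossible, say that no Soret peak appeared after 30 minutes without reductant, and that slow or reductant-dependent binding was not examined.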